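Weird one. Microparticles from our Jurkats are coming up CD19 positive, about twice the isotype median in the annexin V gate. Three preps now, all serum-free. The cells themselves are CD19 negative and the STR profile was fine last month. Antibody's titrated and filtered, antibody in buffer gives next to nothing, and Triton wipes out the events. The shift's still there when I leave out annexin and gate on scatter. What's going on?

My bet is that there's no CD19 there, and your antibody simply sticks to microparticles more than its isotype does. Two conjugates can easily differ twofold through stickiness, concentration or dye loading, especially on particles from dying cells, which can be leaky and take up antibody that live cells exclude. Triton shows that the events are membranous, and the buffer control argues against aggregates, but neither shows that the binding is specific.

To check, stain equal amounts of identically prepared microparticles from one or two other CD19-negative lines, such as K562, with the same antibody. A similar shift points to background. A quicker test is to preincubate with a 20- to 50-fold excess of the same clone, unlabelled. If the shift survives, it's background. In the same run, try a second CD19 clone and another irrelevant antibody such as CD20, with the same fluorochrome and at the same µg/ml, and check that the isotype matches too. Include Raji or Ramos cells to show that the stain and block work, since their microparticles may not carry detectable CD19. If it is stickiness, try blocking with filtered 0.5 to 1% BSA, change clone or fluorochrome, and shorten the serum-free period if viability is dropping.

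The next possibility, if you stain without washing, is free antibody passing through the laser alongside each particle. That raises every event's fluorescence, yet produces almost no events in buffer because there's nothing to trigger on. Run twofold dilutions of the stained sample at low flow. The event rate should halve while the median holds. If the median falls, you have free dye background or swarming, so dilute further or clean up by size exclusion.

If the unlabelled antibody does block but the second clone is negative, suspect cross-reactivity and switch clones. I'd only entertain real CD19 if both clones stained above the negative particles and a blot of the particles agreed, with B cell lysate as the positive control.

If CD19 is just your negative lineage marker, your preps are probably fine. Use the CD19-stained Jurkat particles to set the CD19 negative boundary, since they reflect the background better than the isotype does. Background differs between antibodies, so check positive markers such as CD3 against particles from cells lacking them too.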